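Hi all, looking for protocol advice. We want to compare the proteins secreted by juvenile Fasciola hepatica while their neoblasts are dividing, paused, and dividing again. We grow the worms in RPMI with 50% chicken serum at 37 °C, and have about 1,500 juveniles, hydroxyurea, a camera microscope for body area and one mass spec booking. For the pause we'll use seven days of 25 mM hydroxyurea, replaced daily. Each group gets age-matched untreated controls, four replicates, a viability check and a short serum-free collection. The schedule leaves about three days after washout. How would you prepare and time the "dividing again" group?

The three days after washout have to deliver something that none of your listed measurements can see. Age-matched controls cover development in culture, daily replacement limits drug decay, and the serum-free collection reduces chicken protein carryover. The viability check guards against collecting from dying worms. But a juvenile can stay alive and motile with few functioning neoblasts, and its area can increase through cell enlargement, feeding or relaxation.

Hydroxyurea stalls DNA replication, and a week at 25 mM may do more than hold cells in place. Prolonged stalling can collapse replication forks and kill the cycling cells or leave them arrested. Survivors might restart promptly, or might need much longer than three days to repopulate the worm. You could get healthy-looking animals, tight replicates and a distinct secretome, yet have spent your only booking on drug withdrawal in worms that never resumed dividing. I can't tell from the dose alone which will happen, so I wouldn't fix the collection date on that assumption.

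It is worth buying EdU and borrowing a fluorescence microscope to settle this, using perhaps 150 of your juveniles before treating the rest. Give them the planned seven days, wash thoroughly, and return them to fresh medium with 50% serum. Label separate subsets during the last day of treatment and on the first and third days of recovery, alongside untreated worms. Include a parallel arm with only three days of hydroxyurea, so that a failure leaves you with a tested alternative. Count labelled nuclei per worm, looking for strong suppression followed by a sustained return towards control numbers, since a brief burst could just be stalled cells finishing replication.

If the seven-day arm recovers, keep your schedule and collect on day three. If only the shorter treatment both suppresses and recovers, use it for the paused and recovery groups, which also wins back four days. If neither recovers, or the pilot cannot fit before the booking, put the worms into dividing versus inhibited and leave out the "dividing again" claim.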